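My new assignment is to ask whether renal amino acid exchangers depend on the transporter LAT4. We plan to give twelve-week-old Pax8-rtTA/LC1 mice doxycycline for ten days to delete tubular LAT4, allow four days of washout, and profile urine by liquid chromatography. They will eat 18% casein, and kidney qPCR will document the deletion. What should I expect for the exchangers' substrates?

This is a test of dependence, and it assumes that the thing we disable has stopped contributing. If enough carries on, everything downstream carries on too, and looks independent. Neutrophil recordings have a comparable trap. People replace chloride with bulky gluconate to eliminate an anion current, but gluconate also crosses the channel, and the leftover current gets assigned to other ions.

For us, the unnoticed contributor is LAT4 protein made before induction. Tubule cells live a long time, and on day 14 the cortex will have lost only about 30% of it, even with mRNA down 90%. A normal diet also leaves transport capacity to spare. I therefore expect little change in the exchangers' substrates, and we could wrongly decide that they manage without LAT4.

I'll propose 2 mg/mL doxycycline in 2% sucrose on days 0–10 and again on days 28–30, for controls too, with urine collected on days 35–36. Mice induced at the same age will start isocaloric 18% or 40% casein by day 28. On the richer diet, exchanger substrates should rise severalfold. Before interpreting the panel, I'll blot membranes from each animal's cortex, separately from medulla, looking for roughly 90% depletion.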